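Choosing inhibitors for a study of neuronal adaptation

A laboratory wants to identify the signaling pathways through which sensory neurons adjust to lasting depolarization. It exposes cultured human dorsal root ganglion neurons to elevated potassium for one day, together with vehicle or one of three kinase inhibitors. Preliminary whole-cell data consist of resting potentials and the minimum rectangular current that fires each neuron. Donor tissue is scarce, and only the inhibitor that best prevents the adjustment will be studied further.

An inhibitor can be ranked only with a measurement that detects the change it should prevent. The minimum firing current, or rheobase, is often a poor guide when measured with rectangular steps. Their rapid onset can produce a spike before a diminished pool of sodium channels inactivates, making adapted and protected neurons look alike. Gradual ramps separate them better, probably because inactivation has time to develop.

Include normal medium controls with and without each inhibitor. Complete recordings in the first hour after washout, measuring resting potential and input resistance before bringing the membrane to −60 mV.

Every neuron then receives three series. The first consists of ramps, always lasting 1 s, whose peaks grow by 100 pA until the cell fires dependably or 10 nA is reached. Pilot controls should mostly respond below that limit. The second uses 1 s steps, also spaced by 100 pA, to establish step rheobase. The third counts spikes at one, two, three and four times that value, since deficits may emerge only under the strongest drive.

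Ramp failures are data, provided the neuron still spikes to a step. Omitting them makes an adapted group appear more excitable and can make an ineffective inhibitor look protective. Analyze ramp rheobase with these cells censored at 10 nA, then again among responders only. Compare response fractions by Fisher's exact test. As supporting measures, record first spike half-width and fall time, and sort firing into single, repetitive or delayed patterns, the last requiring at least 100 ms latency at rheobase.

Advance the inhibitor that most reduces the potassium effect on the ramp outcomes, relative to its own control. Check reversibility after 24 hours in normal medium against cultures of matching age. In human neurons, evidence for a lower response fraction is thinner than for a higher ramp rheobase, so establish which changes in the vehicle group before ranking anything.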